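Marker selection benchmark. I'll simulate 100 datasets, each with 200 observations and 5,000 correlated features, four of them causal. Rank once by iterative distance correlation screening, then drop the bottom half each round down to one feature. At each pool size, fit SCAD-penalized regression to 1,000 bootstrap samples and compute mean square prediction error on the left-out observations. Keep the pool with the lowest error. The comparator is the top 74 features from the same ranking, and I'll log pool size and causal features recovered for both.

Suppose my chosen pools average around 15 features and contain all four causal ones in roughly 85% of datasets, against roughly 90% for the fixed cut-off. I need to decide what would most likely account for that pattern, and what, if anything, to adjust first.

This is most likely the ordinary trade-off from choosing a smaller pool by prediction error, and nothing needs adjusting first. The pools are about a fifth of the comparator's size, at a net cost of five datasets in 100.

Both methods cut the same ranking. In about 10% of datasets, that ranking already puts a causal feature below position 74. The extra misses arise when one ranks inside the top 74 but improves prediction too little to justify the accompanying noise, often because a correlated feature stands in for it.

Could halving be too coarse? The relevant pool sizes are roughly 78, 39, 20, 10 and 5, and they are nested. Any skipped size therefore has a tested pool less than twice as large that contains all its features, and SCAD shrinks most of the surplus to zero. Finer steps might trim a few noise features, but should barely change recovery. I'll keep the halving and report pool size alongside the paired recovery difference and its uncertainty.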